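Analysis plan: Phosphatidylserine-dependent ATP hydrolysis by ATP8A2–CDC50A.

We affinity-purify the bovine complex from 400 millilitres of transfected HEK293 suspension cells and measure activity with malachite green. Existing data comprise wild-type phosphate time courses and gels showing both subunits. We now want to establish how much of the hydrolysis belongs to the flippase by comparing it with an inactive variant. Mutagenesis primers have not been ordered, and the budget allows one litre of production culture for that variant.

Build the preferred control by replacing the actuator domain's dephosphorylation glutamate with glutamine. The equivalent yeast mutant, Drs2p E342Q, is inactive yet purifies with Cdc50p at wild-type levels. The customary aspartate substitution, D560N, leaves both subunits scarce. Such scarcity also removes associated contaminants, making lost activity ambiguous.

That evidence is qualitative and may not transfer to mammalian cells, so we will pilot both substitutions beside wild type. We will blot equal membrane protein for each subunit, since purification cannot repair poor expression. Eluates representing equal culture volumes will then be quantified against a wild-type dilution series.

With r defined as mutant yield per litre divided by wild-type yield per litre, production requires 400/r millilitres. Any construct with r below 0.4 exceeds our budget and will be dropped.

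Flippase activity will be the rate with phosphatidylserine minus the rate without it. Backgrounds will be compared per volume of identically prepared eluate. The control must show normal subunit amounts, comparable background and no stimulation, and we will confirm its inactivity independently in cells.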